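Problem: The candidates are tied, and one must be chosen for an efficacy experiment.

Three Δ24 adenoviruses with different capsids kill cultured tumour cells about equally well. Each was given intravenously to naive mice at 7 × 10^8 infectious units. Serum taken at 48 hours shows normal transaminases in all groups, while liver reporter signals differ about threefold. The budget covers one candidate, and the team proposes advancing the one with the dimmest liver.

Likely cause: The tie may reflect when blood was drawn. Capsid-associated Kupffer cell death is accompanied by an early enzyme rise that can disappear by 48 hours. Reporter differences of a few fold are not a dependable guide to toxicity.

Remedy: Postpone selection until both phases have been measured.

1. Dose fresh mice, including vehicle controls. Previously injected animals may not repeat the early response.
2. Collect blood from every group at about 12 hours and at 48–72 hours. The second collection detects potentially severe injury linked to viral genes expressed in the liver.
3. Test ALT, AST and LDH, since early ALT may look similar across candidates.
4. Run one-way ANOVA for each collection, followed by Tukey's test between vectors.
5. Review particle doses, because matching infectious units can conceal unequal capsid loads.
6. Favour the candidate with acceptable enzymes in both windows, supported by weight and clinical signs.

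Caution: Evidence for an early-only pattern is thin, and reports conflict. Confirm your windows by piloting 6, 12, 24, 48 and 72 hours in the strain intended for efficacy work.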